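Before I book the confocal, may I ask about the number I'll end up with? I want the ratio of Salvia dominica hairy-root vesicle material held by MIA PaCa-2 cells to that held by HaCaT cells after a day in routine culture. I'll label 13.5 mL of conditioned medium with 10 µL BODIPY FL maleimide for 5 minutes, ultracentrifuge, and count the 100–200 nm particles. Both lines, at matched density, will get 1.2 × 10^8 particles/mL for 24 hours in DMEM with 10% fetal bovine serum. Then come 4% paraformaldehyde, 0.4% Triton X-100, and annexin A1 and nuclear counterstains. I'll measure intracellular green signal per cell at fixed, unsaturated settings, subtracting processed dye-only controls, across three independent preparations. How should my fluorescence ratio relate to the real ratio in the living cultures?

Let me follow the label through. Maleimide bonds covalently to protein thiols, and paraformaldehyde fixes those proteins in place, so Triton shouldn't strip the signal as it could with a dye that merely sits in membranes. Your dye-only controls cover free dye and cellular background, and fixed, unsaturated settings keep intensity roughly proportional to label.

Could the serum coat or clump the vesicles over 24 hours? Some protein coating will happen, but it tends to keep particles dispersed, and both lines get the same preparation in the same medium. Besides, you're asking what they hold in routine culture, which includes serum. Any effect it has on uptake is part of the real ratio you want.

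For signal per cell, I'd sum through the whole cell depth, since the lines differ in shape, and calculate one ratio per preparation. Your fluorescence ratio should then approximately match the living ratio, so twice the corrected signal in MIA PaCa-2 means roughly twice as much labelled vesicle material held per cell at 24 hours.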